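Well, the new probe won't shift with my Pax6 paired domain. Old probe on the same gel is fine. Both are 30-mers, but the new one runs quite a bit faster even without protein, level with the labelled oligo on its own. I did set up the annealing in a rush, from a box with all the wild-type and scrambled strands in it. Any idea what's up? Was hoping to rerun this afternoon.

Your new probe is almost certainly still single-stranded, since it runs with the labelled oligo and the paired domain needs duplex. My bet is that you picked the wrong partner, either a scrambled strand or a second copy of the same strand. Less likely, the complement was left out, too dilute or cooled too quickly. One fresh annealing covers all of these in time for this afternoon.

1. Check the tubes against the order sheet, confirming that the labelled strand is wild type and its partner is the reverse complement.
2. Mix the labelled strand with a 1.5-fold to twofold excess of unlabelled partner in 10 mM Tris pH 7.5 to 8, 50 mM NaCl and 1 mM EDTA.
3. Heat at 95°C for three minutes, then cool to room temperature over about an hour while you pour and pre-run the gel.
4. Run the labelled oligo alone, followed by the new and old probes, each with and without protein.

The new free probe should now sit about level with the old one. If it still runs fast, make a fresh dilution of the complement from stock and check for a strong hairpin. Annealing at higher concentration favours duplex over hairpin, and if that fails, reorder the complement. If it runs as duplex but won't shift, titrate in more protein, as the site may simply be weaker.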